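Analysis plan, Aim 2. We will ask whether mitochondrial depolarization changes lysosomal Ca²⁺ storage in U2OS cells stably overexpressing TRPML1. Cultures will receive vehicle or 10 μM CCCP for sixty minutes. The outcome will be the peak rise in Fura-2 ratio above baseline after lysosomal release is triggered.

Measure GPN and ML-SA1 responses on separate sister coverslips, in Ca²⁺-free solution with 1 mM EGTA, and compare each with vehicle. Neither can stand in for the other, because this treatment lowers the GPN response and raises the ML-SA1 peak, the latter likely through oxidative channel sensitization. GPN will serve as a rough store proxy, although the pairing awaits comparison with direct content measurements. We will report both outcomes, inferring neither store size from the agonist peak nor a TRPML1 leak from their divergence alone.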